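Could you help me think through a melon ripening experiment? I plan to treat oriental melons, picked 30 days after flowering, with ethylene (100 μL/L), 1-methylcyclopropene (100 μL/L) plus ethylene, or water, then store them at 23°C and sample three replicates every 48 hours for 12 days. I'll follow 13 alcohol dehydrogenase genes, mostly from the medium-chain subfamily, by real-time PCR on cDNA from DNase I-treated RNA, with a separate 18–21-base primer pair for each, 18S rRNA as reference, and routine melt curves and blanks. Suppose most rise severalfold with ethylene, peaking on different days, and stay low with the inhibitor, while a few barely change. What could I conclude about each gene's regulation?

If I imagine assigning a gene the wrong pattern despite clean blanks and melt curves, my first suspect is a primer pair amplifying a relative, since similar products can melt alike. For that to matter, both primers would have to bind the relative well, including at their 3′ ends, or the relative would have to be vastly more abundant. Members of a plant subfamily can share a protein fold while differing widely in nucleotide sequence, so separate 18–21-base pairs normally distinguish them. Different peak days and some flat profiles also argue against one dominant transcript feeding every assay. A nearly identical duplicate would be the exception, which a primer search against the melon genome would reveal, but nothing here points to one.

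My other suspect is the reference, because a drift in 18S relative to messenger RNA would shift every gene together. It would need to be severalfold and treatment-specific, and it would move the flat genes too. It also couldn't generate staggered peaks, so I don't find it persuasive.

I would take the patterns at face value. Genes that rise above the water control with ethylene and stay low with 1-methylcyclopropene are positively regulated by ethylene at the transcript level, in a way that requires its perception, and they differ in timing to within the 48-hour sampling interval. The flat genes are largely unresponsive under these conditions. This doesn't distinguish direct regulation from a downstream effect of ripening, or establish which enzymes make the aroma alcohols.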